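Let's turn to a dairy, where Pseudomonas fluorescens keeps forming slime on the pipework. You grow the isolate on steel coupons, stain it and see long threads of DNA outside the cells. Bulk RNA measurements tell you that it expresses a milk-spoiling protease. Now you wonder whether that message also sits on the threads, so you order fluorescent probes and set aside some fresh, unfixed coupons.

Your instinct is to protect those threads. But in Pseudomonas aeruginosa, matrix DNA hides its bound RNA from probes, so a blank here could mislead you. Whether your species behaves likewise is unestablished, so test it. Before probing, nibble the threads with RNase-free DNase I for half an hour at 37°C. Try zero, 0.02, 0.05 and 0.1 milligrams per millilitre, with a scrambled probe at every level. Watch for specific signal emerging while the threads still hold together, and stop at the first dose that achieves this. Go too far and your target washes away.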